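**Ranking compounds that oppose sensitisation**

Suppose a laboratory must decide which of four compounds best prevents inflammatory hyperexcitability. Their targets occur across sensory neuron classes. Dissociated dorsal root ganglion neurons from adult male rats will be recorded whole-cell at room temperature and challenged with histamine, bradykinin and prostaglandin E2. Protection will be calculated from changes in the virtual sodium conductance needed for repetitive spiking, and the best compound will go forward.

A protection score depends on the size of the response available to be blocked. Small neurons are the customary choice in pain research, but the mediators reduce their conductance threshold by only a third or less. Partial block of so slight a change is hard to resolve, and a ranking may largely reflect noise. In medium–large neurons the reduction is roughly half to two-thirds, so the assay should be built on them.

1. Select neurons wider than 30 µm that fire transiently. Allow for losing about 40%, which will not fire repetitively at any conductance the recording tolerates. Do not pool small cells with them.
2. Allocate cells to vehicle or a compound, present throughout the recording.
3. Adjust steady current to give −65 mV. Use 0.5 s steps to find rheobase, the least current evoking a spike, within 50 pA.
4. Raise a virtual NaV1.3-like conductance until a 2 s step at rheobase evokes more than three spikes. This conductance divided by capacitance is g*.
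5. Apply the three mediators at 10 µM each. Return the cell to −65 mV, redetermine rheobase, and measure g* again.
6. Calculate each cell's shift as baseline g* minus exposure g*. Repetitive firing without added conductance counts as a g* of zero. Such cells stay in the analysis, since removing them would discard strongly sensitised neurons. Absolute differences accommodate these zeros, whereas log ratios do not.
7. Calculate percentage protection from group means as 100 × (1 − shift with compound ÷ shift with vehicle), with a confidence interval. Inspect baseline values for direct effects of the compounds.

The resulting order applies to putative A-fibre neurons, and a compound aimed specifically at C-fibre nociceptors would need small cells. For these four broadly acting candidates, rank protection in cells above 30 µm and advance the strongest.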